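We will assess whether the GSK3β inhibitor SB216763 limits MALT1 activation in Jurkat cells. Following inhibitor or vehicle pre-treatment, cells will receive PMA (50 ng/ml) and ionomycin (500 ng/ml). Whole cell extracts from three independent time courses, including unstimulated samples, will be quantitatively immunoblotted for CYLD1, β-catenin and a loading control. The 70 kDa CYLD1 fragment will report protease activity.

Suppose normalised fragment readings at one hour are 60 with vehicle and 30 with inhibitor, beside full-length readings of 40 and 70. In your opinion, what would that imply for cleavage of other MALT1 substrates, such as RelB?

Let's add up the bands first. We have 60 + 40 with vehicle and 30 + 70 with inhibitor, so the total is conserved and the cleaved fraction falls from 60% to 30%. Fragment loss or lower CYLD expression is therefore an unlikely explanation. If cleavage is roughly first order from a low baseline, the accumulated activity is about 0.9 against 0.36, or around 60% lower with inhibitor.

Could this be peculiar to CYLD? GSK3β inhibition would have to make CYLD a poorer substrate while leaving the protease unchanged. That is possible, but the simpler reading is less active MALT1, and RelB depends on that same enzyme. Accumulation of β-catenin would support GSK3 inhibition, although it would not measure MALT1 activity.

Would the size of the effect carry over? It need not, because substrates are consumed at different rates. One cut three times as fast as CYLD would be about 94% cleaved with vehicle and 66% with inhibitor. RelB also has its own turnover: its cleaved form is rapidly degraded by the proteasome, and GSK3β can promote its degradation by phosphorylating it. Inhibiting that route would also preserve RelB, so it could enlarge the apparent protection without reversing it.

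We should therefore expect less cleavage of RelB and probably other MALT1 substrates, with more full-length RelB remaining, though not necessarily a twofold change. We can confirm this by probing the same time courses for RelB, adding MG132 shortly before stimulation in a parallel set if we want to measure its fragment.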